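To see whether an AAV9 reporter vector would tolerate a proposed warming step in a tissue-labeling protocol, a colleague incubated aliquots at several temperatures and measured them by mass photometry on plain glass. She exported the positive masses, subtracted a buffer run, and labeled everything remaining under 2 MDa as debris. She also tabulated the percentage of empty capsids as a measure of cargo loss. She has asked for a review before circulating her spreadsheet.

Mass photometry events arise when particles change the light scattered at the glass, with arrivals registering as positive masses and departures as negative ones. With rAAV8, frequent arrivals and departures come with broad low-mass counts even when no debris exists. A buffer run has no capsids and cannot reproduce them.

An unheated aliquot is no better for subtraction. Above about 60°C, rAAV8 containing VP1/VP2 sticks to glass, so a damaged sample can look cleaner, while VP3-only particles keep leaving and look worse. The mechanism is inferred from rAAV8 in PBS, so she needs to test whether her AAV9 behaves this way. The first three steps matter most.

1. Export the events again with both signs, and plot every condition, including the untreated one.
2. Count events in the capsid window and its negative mirror, then compute U = unbinding/(binding + unbinding). Reversible contact gives nearly 0.5, and sticking gives nearly zero.
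3. See whether counts from 0 to 2 MDa and from −2 to 0 MDa both move with U. That points to an artifact, although their difference is not a corrected debris count.
4. Look for species slower than capsids by sedimentation velocity at 230 and 260 nm. If there are none, call the spread background. Without confirmation, leave it unassigned.
5. Measure with and without nuclease. Digestion removes free genome peaks and exposes capsids that kept their full mass through tethered DNA.
6. Compute empty/(empty + full), accepting only values above the mean plus three standard deviations of an independently verified full-only control. Preferential loss of full capsids also raises this ratio, so demonstrating cargo release requires verified empty-free material or an internal standard, such as pBR322 on APTES-coated glass.
7. Measure the absorbance removed by a low-speed spin, because large aggregates can go uncounted.

Until then, the spreadsheet cannot establish a safe temperature.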